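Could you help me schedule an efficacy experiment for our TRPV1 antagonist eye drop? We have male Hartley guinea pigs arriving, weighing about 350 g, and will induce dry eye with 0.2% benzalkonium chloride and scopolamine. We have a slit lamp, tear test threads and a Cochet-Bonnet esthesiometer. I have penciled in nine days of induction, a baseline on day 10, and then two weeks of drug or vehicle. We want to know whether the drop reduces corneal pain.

Move your baseline to day 21, and keep inducing until treatment ends. On day 10, expect damaged, swollen corneas that scarcely respond to touch. With no change in dosing, they become hypersensitive by about three weeks. Your draft would span that reversal, so even a useful drug could appear to increase pain from baseline.

Here is how I would proceed.

1. Before induction, measure sensitivity in every animal and set aside saline controls. Agree on veterinary monitoring and humane endpoints, as ulcers can develop and some may worsen.

2. From day 1, instill 0.2% benzalkonium chloride into both eyes three times a day, and inject 0.5 mg scopolamine hydrobromide under the skin four times a day.

3. Around day 10, watch the eyes closely. Do not form treatment groups or take the numbness as a failed model.

4. On day 21, record spontaneous blinks and eyelid opening first. Then work down from a 60 mm filament in 5 mm steps until two touches out of three elicit blinking. Expect about 50 mm in model animals and 25–30 mm in the less sensitive controls.

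5. Randomize when edema and ulcers have mostly gone, staining and reduced tearing remain, and sensitivity is above that of controls. If those conditions are unmet, review welfare and measure again later.

6. Give drug or vehicle from day 22 through day 35, alongside both inducing agents.

7. Compare groups on matching days, confirming that vehicle animals stay hypersensitive. Their readings tend to climb toward the instrument's 60 mm limit. Accept a shift toward normal as analgesia only if the cornea has not deteriorated, because injury also dulls sensation.

Support for this timeline is limited to one laboratory, and the numb phase has not been quantified or its end dated. Let your slit-lamp and filament findings confirm readiness. If you change doses or want to withdraw induction, first pilot that design with repeated examinations for at least three weeks.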